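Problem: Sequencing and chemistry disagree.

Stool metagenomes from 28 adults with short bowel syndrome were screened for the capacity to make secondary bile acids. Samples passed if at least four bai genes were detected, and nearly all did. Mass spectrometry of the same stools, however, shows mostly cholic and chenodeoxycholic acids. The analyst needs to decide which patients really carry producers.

Such hits probably arise when bacteria without the pathway contribute reads from related enzymes. Matches to baiA, baiB, baiCD, baiF and baiH can all occur in stool nearly devoid of secondary bile acids, so a four-gene vote passes easily.

To fix this, realign against Bai proteins from Clostridium scindens, Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25, with homolog decoys. Begin at 80% identity over 30 residues and two independent fragments per gene. Keep the panel broad, since narrow panels miss carriers and relaxed cutoffs admit baiE-like genes outside complete operons.

Review each gene separately. Score baiE plus baiG or baiI as positive, confirming that the common five are present too. Score samples lacking baiE, baiG and baiI as negative, cautiously if sequencing was shallow. Inspect the remainder as uncertain, letting baiE settle any forced call, because production is possible without baiG or baiI.

These criteria lack independent validation, so compare the revised calls with your deoxycholic and lithocholic acid measurements.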